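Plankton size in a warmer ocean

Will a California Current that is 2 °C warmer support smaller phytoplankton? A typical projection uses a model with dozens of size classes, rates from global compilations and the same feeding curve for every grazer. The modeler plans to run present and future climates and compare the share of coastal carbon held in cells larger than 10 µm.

Baselines are customarily judged by chlorophyll, which can miss absent diatoms. One model of this region keeps diatoms scarcest under shared grazing refuges, even strong ones, but they dominate inshore with thresholds T = 0.012·V^0.27 mmol C/m³ for grazers of volume V µm³.

Check biomass by group. If diatoms are lacking, rerun with X/(X + k)·(1 − exp(−ΛX)) as the saturation and refuge factors, where X = max(preference-weighted prey − T, 0), k is half-saturation and Λ = 1 m³/mmol C. Project from that baseline if diatoms rebound, chlorophyll and grazer biomass remain reasonable, and sparse large zooplankton are tolerable.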